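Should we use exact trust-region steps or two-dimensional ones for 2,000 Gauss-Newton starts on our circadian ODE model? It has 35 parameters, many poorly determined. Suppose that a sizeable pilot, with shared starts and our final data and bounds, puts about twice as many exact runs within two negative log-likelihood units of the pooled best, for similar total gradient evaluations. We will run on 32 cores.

An exhaustive solve on approximate curvature would ordinarily make me hesitate, since it can chase inaccuracies in that curvature. This probably explains why it can yield fewer successes per gradient evaluation than the gradient–Newton plane. Labs get conflicting results, so the choice should be checked for each model.

For the concern to matter, those inaccuracies must cost more than the fuller search gains, and the pilot you describe measures exactly that balance. Its starts are matched and its conditions are your final ones. The raw count also rises along with the efficiency, so quick termination isn't concealing lost fits. Given that outcome, use exact steps for all 2,000 starts.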